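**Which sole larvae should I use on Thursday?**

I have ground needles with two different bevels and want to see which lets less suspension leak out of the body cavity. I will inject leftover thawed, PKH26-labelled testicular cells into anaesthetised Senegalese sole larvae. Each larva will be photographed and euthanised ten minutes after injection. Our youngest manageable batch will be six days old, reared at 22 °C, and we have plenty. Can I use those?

Yes, use that batch.

Recipient stage becomes a serious concern when donor cells have to establish themselves in the gonad over the following weeks. For that purpose, sole are best injected as metamorphosis starts, around day 10 and 5.2 mm at 22 °C, and going younger can lose more than half the incorporation.

Your experiment ends after ten minutes. You are measuring whether fluid and cells stay behind when the needle comes out, so the gonad's readiness to accept them cannot affect the answer. There is no colonisation to improve by waiting.

Assign larvae from the same tank randomly to the two bevels. Keep the needle opening, injected volume, cell concentration and entry site constant, and alternate bevels through the session so that practice does not favour one. Use several needles of each type, since a single badly ground tip could decide the comparison. Photograph everything with the same settings, have someone score leakage without knowing the bevel, and include a few uninjected larvae for background fluorescence. Report the fraction leaking for each bevel, together with larval size.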